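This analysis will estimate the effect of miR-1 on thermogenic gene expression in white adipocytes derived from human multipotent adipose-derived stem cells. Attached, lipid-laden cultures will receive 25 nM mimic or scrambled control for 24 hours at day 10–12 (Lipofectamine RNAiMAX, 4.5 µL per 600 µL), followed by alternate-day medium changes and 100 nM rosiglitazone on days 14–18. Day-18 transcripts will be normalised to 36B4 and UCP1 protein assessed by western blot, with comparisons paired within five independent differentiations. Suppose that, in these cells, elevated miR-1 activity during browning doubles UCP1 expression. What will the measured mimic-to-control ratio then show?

The ratio depends first on whether enough mimic is active during days 14–18. Mature adipocytes can be difficult to transfect, and uptake is an error that would not cancel: if only half the cells responded, a doubling would read as 1.5-fold. However, small RNA duplexes enter these cells far more readily than plasmids, and 25 nM with RNAiMAX is a reasonable dose. The cells have also stopped dividing, so Argonaute-loaded mimic is not diluted by growth and commonly remains active for a week or more. Medium changes remove only extracellular material. Substantial loss of effect is therefore unlikely.

Lipid exposure and rosiglitazone are shared by both arms, while pairing removes differences in browning capacity between differentiations. Normalisation to 36B4 would mislead if miR-1 shifted that transcript selectively, but erasing the effect would require a twofold rise, which there is no particular reason to expect. The western blot also provides a check independent of 36B4.

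The measured mimic-to-control ratio should therefore be about two for UCP1 mRNA, perhaps slightly lower because some cells escape transfection, with a similar but less precise increase in protein. Repression of a known miR-1 target, such as TWF1, at day 18 would confirm sustained activity.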